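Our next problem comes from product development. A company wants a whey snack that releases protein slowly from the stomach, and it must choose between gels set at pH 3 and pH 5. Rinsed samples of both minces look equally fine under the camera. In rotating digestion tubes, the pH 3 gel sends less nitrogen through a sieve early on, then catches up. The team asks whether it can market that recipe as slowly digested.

That claim depends on what the sieve was holding. Sticky pH 3 fragments can travel as clumps that survive rotation, while pH 5 fragments pass singly. Rinsing hides this. Photograph fresh digest undisturbed in its own fluid, measure clumps whole, then disperse and rephotograph. If oversize objects fall into pieces smaller than the mesh, the catch-up may just be clumps separating. Measure free amino groups before claiming slower proteolysis, and try stronger mixing, which may erase the delay. Evidence for this imaging is thin, so check it against replicate sieve results.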